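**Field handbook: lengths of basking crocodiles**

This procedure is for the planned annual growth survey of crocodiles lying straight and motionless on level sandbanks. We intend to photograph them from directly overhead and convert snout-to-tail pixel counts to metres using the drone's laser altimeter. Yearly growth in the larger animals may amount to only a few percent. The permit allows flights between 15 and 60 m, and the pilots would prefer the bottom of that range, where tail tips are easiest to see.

Choose the height by measuring repeatability and bias before the survey. The clearest picture need not give the best length. In motionless, straight dolphins, a laser-scaled Micro Four Thirds camera with a 25 mm lens is more precise from 40–50 m than from 16 m. Crocodiles on sand might behave differently as subjects, so neither height should be adopted on trust.

1. **Lay out a rigid target about as long as the animals.** Tape its length and put it on a vacant sandbank, so that the span and surface resemble those of the survey.

2. **Calibrate the lens.** Distortion or an incorrect focal length would otherwise enter the results.

3. **Make about ten separate hovers at each of 16, 30 and 45 m.** This is the essential step. Move away and reposition each time, since frames from a single burst can share an error and look deceptively consistent.

4. **Prepare the heights.** A laser fixed to the airframe measures a slanted distance, so multiply by cos(pitch) × cos(roll). Spikes can be handled by smoothing, at some risk of making the heights seem more certain than they are.

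5. **Calculate one length per hover.** Use L = n × p × H ÷ f, where n is the pixel count, p the pixel pitch, H the height and f the focal length. Have the survey's own analyst mark the images, as precision also depends on the measurer.

6. **Summarise each height.** Scatter is the standard deviation, and bias is the mean minus the taped length. Express both as percentages of the taped length, so they can be set against expected growth.

7. **Fix the survey height.** Exclude heights with too much bias for the growth estimates. Fly the crocodile survey at whichever remaining height has the smallest scatter, even if tails look sharper from another.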